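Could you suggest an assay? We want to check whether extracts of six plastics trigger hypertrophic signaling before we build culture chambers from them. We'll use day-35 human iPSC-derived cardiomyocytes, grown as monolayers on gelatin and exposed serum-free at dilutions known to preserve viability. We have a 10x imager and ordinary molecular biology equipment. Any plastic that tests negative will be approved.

Cell death would be the usual worry with extracts, but your dilutions cover that. I'm more concerned that approval rests on seeing nothing. An assay that registers only a fully developed response will pass whatever provokes a partial one. Rat impulsivity is undercounted in this way when only premature visits to a reward port are scored, since animals often start to move and then turn back.

Your equivalent of the unfinished movement is gene induction without a visible change. These cells can signal without enlarging, possibly because they're flat and immature, so imaging could approve an active plastic.

Decide by qPCR, because both 10x morphology and proBNP staining can miss two- to fivefold rises in NPPA or NPPB mRNA. Measure both genes at 24 hours against ACTB and 18S, ideally in four or five differentiations. Run a blank extract, 100 nM endothelin-1 and, as a moderate control, 10 nM bryostatin-1. Approve a plastic only when both stimulants register and both genes' upper confidence limits lie below a threshold based on the blanks' variability.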